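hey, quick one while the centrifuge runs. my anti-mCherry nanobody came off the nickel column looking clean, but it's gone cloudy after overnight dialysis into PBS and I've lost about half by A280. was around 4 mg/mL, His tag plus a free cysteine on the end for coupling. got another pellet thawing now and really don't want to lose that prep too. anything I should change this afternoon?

My bet is disulfide formation through that free cysteine, made worse by the concentration.

1. Add 0.5 to 1 mM neutralised TCEP throughout, plus 1 mM EDTA after the column to catch leached nickel.
2. Keep it around 1 mg/mL, and desalt promptly instead of dialysing.
3. Use HEPES or Tris with 300 mM NaCl and 5% glycerol, at least one pH unit from the pI, since PBS may be too close.
4. Flash-freeze aliquots today, and remove the TCEP just before coupling.

Spin down the cloudy prep and keep the supernatant. Run its pellet on a gel with and without reductant: dimers that disappear support disulfides, while monomer in both suggests a solubility problem, so focus on pH and dilution.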